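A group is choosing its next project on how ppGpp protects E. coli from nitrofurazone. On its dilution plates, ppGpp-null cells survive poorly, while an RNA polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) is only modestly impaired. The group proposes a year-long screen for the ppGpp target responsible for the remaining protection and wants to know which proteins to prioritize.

**Which target deserves attention first?**

Site 1 itself does. This allele mainly removes phosphate contacts and spares guanine recognition, so the remaining protection may still pass through it.

**What should precede the screen?**

Build β′ K615A I619A D622A Q623A with ω intact. Verify lost binding using radiolabeled ppGpp and purified elongation complexes, then compare survival with wild-type and ppGpp-null cells across doses.

**How could that change the project?**

Expect sensitivity approaching that of the null. Only the gap left after this comparison justifies seeking other targets, and it will probably be small.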